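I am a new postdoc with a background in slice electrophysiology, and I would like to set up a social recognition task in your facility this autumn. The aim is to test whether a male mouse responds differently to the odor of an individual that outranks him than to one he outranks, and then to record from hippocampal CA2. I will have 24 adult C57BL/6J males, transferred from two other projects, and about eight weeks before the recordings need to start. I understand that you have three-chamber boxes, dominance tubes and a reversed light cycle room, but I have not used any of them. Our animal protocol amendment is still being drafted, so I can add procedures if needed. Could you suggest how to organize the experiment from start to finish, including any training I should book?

Eight weeks is workable, provided the males already live in stable groups. Check their housing, ages and previous procedures first, because unfamiliar adult males can fight seriously when mixed. Keep existing groups, and if most are singly housed, request established cages instead. If you must use singly housed males, tube contests alone may not establish ranks. Add a week of supervised resident-intruder encounters first, in sets of four, with each pair meeting once in each male's home cage for 30 to 60 minutes. Results vary between labs, so check that tube winners then repeat well above chance.

1. Finish the amendment now, since procedures must wait for approval. Include transfer, marking, tube testing, any resident-intruder encounters, urine collection, odor testing, separation criteria and either terminal slices or implantation and recording. Book handling, tube and chamber training, reversed room access, and surgical training if needed.

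2. Use weeks 1 and 2 for adjustment to the reversed cycle and gentle handling. Run subsequent tests at a consistent time in the dark phase under dim red light.

3. In weeks 3 and 4, give two days of training in a roughly 3 cm tube, then run daily round robins within cages until ranks hold for four consecutive days. Only middle ranks have both a higher and a lower cagemate, so six cages of four give at most 12 subjects. Check that this gives enough power.

4. In week 5, collect each donor's urine and freeze single-use aliquots at minus 80°C. Pilot the task with top and bottom animals to keep your subjects naive.

5. In weeks 6 and 7, give ten minutes of chamber habituation, then ten minutes with higher and lower ranked cagemates' urine, about 20 microliters each on filter paper under cups. Counterbalance sides, clean between mice, score sniffing blind and account for cage in the analysis. On another day, test urine from unfamiliar dominant and subordinate males, to distinguish recognition from a general response to dominance odor.

6. Keep week 8 for confirming ranks and delays. Equal sniffing doesn't prove failed discrimination, so include habituation and dishabituation as a fallback.

This schedule suits slices. For in vivo CA2 recordings, start surgical training immediately, implant by week 6 or 7, and recheck ranks after recovery, since surgery and separation can change them.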